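The fly method I read is meant to predict what an overexpressed, permanently active receptor will do to a tissue's signalling. A receptor that raises the signal in culture can lower it in the wing, probably by taking a partner that the native receptor needs.

My other reading concerned software that grades assembled transcripts by the sequencing reads supporting them. An accurate sequence can get the bottom score because a longer one containing it is awarded all its reads. In both, something sound reads low when its supply goes elsewhere.

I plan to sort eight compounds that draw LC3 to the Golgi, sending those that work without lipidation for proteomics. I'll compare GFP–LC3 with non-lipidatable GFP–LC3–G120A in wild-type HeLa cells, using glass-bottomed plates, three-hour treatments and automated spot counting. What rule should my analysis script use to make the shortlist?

My rule would rest on a low score earned alongside another claimant. Such scores can't separate inability from losing out on a common resource. Golgi binding sites could be my reads or receptor partner, with endogenous lipidated LC3 taking them ahead of G120A. I'd then discard exactly the compounds I want. Unlike the software problem, this can't be exposed by reanalysis, so I need different cells.

G120A can remain diffuse in wild-type HeLa yet form puncta under the same stimulus in ATG5 knockouts. Competition is only a possible reason, and I don't know how often chemicals do this. I'll run both reporters in knockout and parental lines, first confirming that the knockout has no lipidated LC3 after chloroquine. The script will calculate treated minus vehicle puncta for each combination, since knockouts can carry p62 aggregates that bind LC3. A compound makes the shortlist if it brings both reporters to the Golgi in knockouts, whatever G120A does in the parent.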